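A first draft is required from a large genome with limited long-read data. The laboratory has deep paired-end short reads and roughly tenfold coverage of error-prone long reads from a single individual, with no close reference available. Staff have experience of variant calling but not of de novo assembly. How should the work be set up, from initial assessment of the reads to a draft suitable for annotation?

Use a hybrid assembler such as MaSuRCA or DBG2OLC, because tenfold noisy coverage is too thin for a good assembly from long reads alone.

- Assess the reads with FastQC and NanoPlot, and screen for contamination. Estimate genome size, heterozygosity and repeat content from 21-mers with GenomeScope2.
- Rehearse on a small public dataset. For a genome of several gigabases, budget 32 to 64 cores, 0.5 to 1 TB of RAM, around 10 TB of scratch and several weeks.
- For MaSuRCA, supply untrimmed short reads, their insert size and all the long reads, since it does its own correction.
- For DBG2OLC, build short-read contigs and plot depth against length. In repeat-rich genomes, keep only those over about 300 bp in the single-copy band (often a minority), since collapsed repeats link unrelated long reads and tiny or shallow contigs anchor poorly. Try a lower depth floor if heterozygous. Gains vary, so compare N50, total length and BUSCO with an unfiltered run.
- Polish once or twice with POLCA. Run purge_dups if excess size and half-depth contigs indicate duplicated haplotypes, then remove contaminants with FCS-GX.
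- Evaluate with BUSCO, Merqury and read mapping, aiming for over 90% complete BUSCOs and a QV above 30. The staff's variant calling experience helps here, as homozygous alternative calls flag consensus errors.
- Freeze the assembly, soft-mask it with RepeatModeler and RepeatMasker, and annotate with BRAKER3 using RNA-seq and proteins.

If memory is limiting, ABySS followed by LongStitch is lighter but more fragmented. If many genes remain split, raising long-read coverage to 30× and assembling with Flye will help more than parameter tuning. Keep frozen tissue from the same individual for that purpose, and collect RNA from several tissues early.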